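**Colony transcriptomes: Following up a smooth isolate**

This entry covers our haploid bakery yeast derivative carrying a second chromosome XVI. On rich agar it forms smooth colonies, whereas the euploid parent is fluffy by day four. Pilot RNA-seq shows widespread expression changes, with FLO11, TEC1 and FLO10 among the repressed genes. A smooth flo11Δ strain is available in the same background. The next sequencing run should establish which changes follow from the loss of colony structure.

The disome represses FLO11, so it may resemble flo11Δ for reasons unrelated to shape. That deletion alters many genes, including TEC1 and FLO10, while smoothness itself can alter very few.

1. Build two independent cis3Δ isolates in the parent, to remove structure while sparing FLO11.
2. Confirm smooth colonies and largely preserved FLO11 expression, because evidence across backgrounds and media is thin. Try other structural genes if either check fails.
3. Sequence them with the parent, disome and two flo11Δ isolates in one batch, so that conditions match.
4. Calculate log2 fold changes against the parent. To account for dosage, normalize without chromosome XVI and subtract one from its values in the disome.
5. Compare magnitudes among the strongest responders, since genome-wide correlation can conceal differences.
6. Estimate morphology's contribution from the least perturbed of the equally smooth mutants, because a true shape response should appear in all of them.
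7. Label changes shared only by the disome and flo11Δ as consistent with reduced Flo11, since smoothness alone did not reproduce them.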